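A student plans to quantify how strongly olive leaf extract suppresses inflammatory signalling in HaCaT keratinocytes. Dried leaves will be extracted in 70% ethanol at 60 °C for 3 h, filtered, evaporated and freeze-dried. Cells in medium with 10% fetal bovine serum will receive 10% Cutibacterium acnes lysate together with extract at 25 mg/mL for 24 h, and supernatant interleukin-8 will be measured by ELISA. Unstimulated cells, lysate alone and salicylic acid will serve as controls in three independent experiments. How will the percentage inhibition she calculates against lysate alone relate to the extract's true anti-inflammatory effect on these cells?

Let's convert the dose first. At 25 mg/mL, we have 2.5% dried extract in the medium. If roughly 10 to 20% is oleuropein, with a molecular weight of 540, that gives about 5 to 9 mM. Olive phenolics commonly harm cultured cells at hundreds of micromolar over a day, so we are roughly tenfold or more above that range. Serum supplies only about 40 micromolar albumin, too little to bind most of it, and phenolics oxidising in medium also generate hydrogen peroxide.

Now we compare timings. Interleukin-8 accumulates over many hours, while injury at this dose probably starts within the first few. Losing 80% of the secreting cells early would look like roughly 80% inhibition without any specific effect on signalling. None of the planned controls would reveal that.

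We should therefore expect her percentage to greatly overstate the true anti-inflammatory effect, possibly approaching complete inhibition mainly through cell death. She should test roughly 10 to 500 micrograms per mL, measure viability with lysate present, and interpret interleukin-8 only where viability stays above about 90%. Washed-cell counts with a dead-cell stain are preferable to MTT, which phenolics can reduce directly.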